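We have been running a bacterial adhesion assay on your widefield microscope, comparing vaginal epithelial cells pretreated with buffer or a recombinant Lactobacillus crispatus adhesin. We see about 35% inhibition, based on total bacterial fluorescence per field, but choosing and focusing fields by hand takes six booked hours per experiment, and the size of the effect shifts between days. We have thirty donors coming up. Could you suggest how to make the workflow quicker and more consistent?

I would automate acquisition and count bacteria per cell, since total fluorescence also changes with cell coverage, staining and illumination.

1. Wash away unbound bacteria consistently, fix, and settle the cells sparsely in a glass-bottom 96-well plate. Counterstain with DAPI and a whole-cell stain.
2. If the stage is motorised, save a grid of about 20 fields per well at 20x, or 40x if bacteria are poorly resolved. Use hardware autofocus or autofocus on the cell stain, with a short z-stack for folded cells. With a manual stage, follow a fixed pattern without viewing the bacterial channel.
3. Keep illumination and exposure constant, avoid saturation, and apply flat-field correction.
4. Analyse offline in CellProfiler, measuring bacterial counts or covered area on at least 100 cells per well. Check a few images by eye.
5. Standardise bacterial growth phase and the bacteria-to-cell ratio, and use single-use aliquots of one adhesin batch.
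6. Run each donor's buffer and adhesin conditions in triplicate on the same plate, plus cells without added bacteria to reveal autofluorescence and any stained resident flora. Analyse as pairs, with donor as the replicate.

Expect roughly one to two hours of largely unattended imaging. Before starting the donors, test one cell batch on three days and reimage one fixed plate each time, which separates assay variation from microscope variation.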